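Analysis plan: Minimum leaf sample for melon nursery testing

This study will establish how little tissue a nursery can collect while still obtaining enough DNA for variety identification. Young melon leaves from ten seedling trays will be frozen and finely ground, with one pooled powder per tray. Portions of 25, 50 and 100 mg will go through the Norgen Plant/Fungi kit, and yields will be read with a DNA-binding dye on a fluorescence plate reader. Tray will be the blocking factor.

Varying mass alone could overstate the tissue needed, because this CTAB kit's standard 65°C lysis can forfeit roughly a third of the melon DNA obtainable without heat. Heat may release contaminants that weaken column binding.

We will therefore lyse matched portions at every mass for ten minutes at about 25°C or at 65°C. For each mass, we will calculate exp(mean(ln(unheated yield / heated yield))) across trays and compare A260/A230. Because existing evidence is sparse, we will base the minimum sample on unheated lysis only once these pairs confirm its advantage.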